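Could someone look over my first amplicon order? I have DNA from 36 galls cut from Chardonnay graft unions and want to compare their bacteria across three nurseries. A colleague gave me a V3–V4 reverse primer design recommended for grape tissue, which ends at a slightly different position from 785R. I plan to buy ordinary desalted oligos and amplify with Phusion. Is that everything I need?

Add a phosphorothioate bond between that primer's last two bases, or replace Phusion with non-proofreading Taq. Align it first to verify that its 3′ base mismatches grape chloroplast. That lone mismatch can virtually eliminate otherwise dominant chloroplast reads without blockers, but expect Phusion to chew it off an ordinary oligo and bring them back.

Reports conflict, with one unexplained exception in galls, so test a few extracts alongside standard 785R. If sequencing shows chloroplast nearly gone, and only then, plan tentatively on 30–90% bacterial reads, with most others being mitochondrial.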